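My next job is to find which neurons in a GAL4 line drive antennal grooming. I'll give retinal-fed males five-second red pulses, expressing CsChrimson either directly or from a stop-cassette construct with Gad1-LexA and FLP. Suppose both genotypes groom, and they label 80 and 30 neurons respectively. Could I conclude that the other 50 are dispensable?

"The other 50" assumes that the smaller group was drawn from the larger, yet I'll never see them together. When groups are marked by different means, being fewer doesn't establish being inside.

My 30 could include neurons absent from the 80. Then more than 50 parent neurons would have gone unstimulated, and the grooming might come from the newcomers. I'd be crediting the wrong cells.

Flip-out intersections can apparently reach well beyond the counted parent pattern, for reasons nobody has established, so neither "50 dispensable" nor "38% suffices" follows. I'll compare cell positions and projections between genotypes, image controls lacking FLP, and see whether all three transmitter intersections together outnumber the parent. GABA staining in the parent will give its own GABAergic count. Unless nesting is verified, I'll write that activating the Gad1 intersection evokes grooming, and that cells outside the parent could contribute.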